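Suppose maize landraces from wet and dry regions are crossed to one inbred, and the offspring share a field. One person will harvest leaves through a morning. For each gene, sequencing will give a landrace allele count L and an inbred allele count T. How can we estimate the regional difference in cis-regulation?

Write the expected counts as s·a and s·b, where s covers shared influences. Dividing removes s but leaves a/b, which varies with harvest order at hundreds of genes, a small minority. Thus:

log2(L/T) = region effect + f(order) + error.

Subtracting regional means gives divergence plus the difference in mean f. Harvesting one region first leaves these confounded, whereas interleaving roughly equalises f. Since f might reflect either time or place, balance both. Sow adjacent wet and dry pairs in randomised blocks, harvest along the rows, and fit region, block and cubic order, weighting by count precision.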